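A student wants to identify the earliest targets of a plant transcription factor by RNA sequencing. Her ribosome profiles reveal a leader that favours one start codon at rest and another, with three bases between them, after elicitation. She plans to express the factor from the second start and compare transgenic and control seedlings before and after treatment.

What could hide the early targets?

The factor may already be present at rest. Even with the first start frameshifted, some ribosomes scan past it.

What should she build?

She should keep the full leader and combine a strong Kozak context at the first start with 15 spacer nucleotides and one frameshifting base between the starts. Neither context nor spacer is dependable alone.

Will it still switch?

Induction can survive both changes without the native downstream coding sequence. Support is limited to one leader, so she should immunoblot mock and treated seedlings before sequencing.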